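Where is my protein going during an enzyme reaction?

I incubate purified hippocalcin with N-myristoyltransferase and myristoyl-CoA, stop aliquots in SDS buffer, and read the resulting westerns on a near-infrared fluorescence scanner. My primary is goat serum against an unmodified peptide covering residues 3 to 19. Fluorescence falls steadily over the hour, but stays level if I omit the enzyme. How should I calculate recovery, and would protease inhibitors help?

Best answer: Normally you would divide each signal by the starting signal, but that assumes the serum sees product as well as substrate. A serum like yours can almost completely miss myristoylated protein, even though it is polyclonal, the sample is denatured and the peptide excludes Gly2. Your fading band may mean that the reaction is working.

Stain the same aliquots for total protein and calculate recovery from the hippocalcin band. If that holds steady while antibody fluorescence falls, you are losing recognition, and protease inhibitors will not help. Confirm the product by its 210 Da gain in intact mass.

Next, run dilutions of substrate and fully modified product. Staying in the linear range, divide antibody fluorescence by stain signal, and scale so that substrate equals one. With the product's value as r and an aliquot's as R, the fraction still unmodified is (R − r)/(1 − r), provided r is well below one.

Support for this effect is thin and qualitative, so try known mixtures before trusting those fractions.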